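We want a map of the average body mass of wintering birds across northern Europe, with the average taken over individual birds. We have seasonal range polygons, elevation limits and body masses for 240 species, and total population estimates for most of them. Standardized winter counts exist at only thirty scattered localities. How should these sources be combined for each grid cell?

A range polygon arises when someone outlines where a species occurs, and a population total pools its crowded and nearly empty places. Neither records local abundance, n.

For S species with log masses t, the mean over individuals is

Σnt/Σn = Σt/S + cov(n,t)/mean(n).

Local abundance can be nearly unrelated to mass, making the last term small on average. That leaves Σt/S, so give every species present equal weight. Substituting population divided by range area for n has little bias to remove, and can hand a cell to species that are scarce there. It usually fits no better and often much worse.

Overlay winter ranges on an equal-area grid, trim unsuitable elevations, and average log mass in each cell, including species without population estimates.

The supporting evidence comes mainly from North American winter birds, so check it at your localities. Correlate log abundance with log mass within each, then regress mapped means on effort-corrected count means at widely spaced, held-out sites. Report R² and slope, expect flattened gradients, and adopt abundance weights only if they validate better on identical species.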